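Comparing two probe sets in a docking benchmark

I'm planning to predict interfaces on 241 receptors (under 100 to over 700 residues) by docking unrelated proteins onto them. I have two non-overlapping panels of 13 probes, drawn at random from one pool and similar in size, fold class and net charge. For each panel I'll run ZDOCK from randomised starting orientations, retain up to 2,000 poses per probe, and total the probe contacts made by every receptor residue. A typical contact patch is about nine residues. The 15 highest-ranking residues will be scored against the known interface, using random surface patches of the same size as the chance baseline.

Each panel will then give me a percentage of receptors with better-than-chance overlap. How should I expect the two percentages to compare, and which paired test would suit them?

I start by picturing what a receptor experiences. It is held rigid while each probe is tried across its surface, and nothing carries over from one docking to the next. It therefore presents the same hollows, hydrophobic patches and charges to both panels. Those features attract unrelated proteins fairly generally, and each panel averages over the quirks of 13 probes from the same pool. Randomised starting orientations remove any memory of how the structures were deposited.

I do wonder whether 2,000 poses per probe visit the surface often enough to give stable rankings. Up to 26,000 poses at about nine residues each yield roughly 230,000 contacts. Even a large receptor with around 500 exposed residues receives several hundred per residue on average, and favoured patches receive far more. The poses cluster, so these counts are not independent, but they are the best scorers from a much larger search. Sparse sampling would have to displace whole patches, and preferentially for one panel, to separate the percentages. I expect it mostly to swap residues near rank 15. A different cutoff might shift both percentages somewhat, but both panels share it.

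I would expect similar percentages, probably within roughly five points, with mostly the same receptors succeeding and borderline cases flipping in both directions. I would apply the same chance threshold to both panels, tabulate the 241 paired outcomes and use McNemar's test, in its exact binomial form if fewer than about 25 pairs are discordant. The paired difference and its confidence interval will show how close the agreement is.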